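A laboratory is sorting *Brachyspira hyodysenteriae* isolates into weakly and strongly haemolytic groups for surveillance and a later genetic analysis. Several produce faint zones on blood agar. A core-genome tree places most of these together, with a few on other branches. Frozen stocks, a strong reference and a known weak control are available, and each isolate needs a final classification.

**1. Most people would first confirm the faint zones in broth at one matched density. Why is that insufficient?**

Strains differ in how their activity changes with density. An isolate can be weak on agar and at OD600 0.25, yet equal the strong reference at 0.55. Matching makes the comparison fair at the chosen density, and replication makes it precise, but neither reveals what a denser culture will do.

**2. How should the laboratory assign its labels?**

The essential step is to harvest at both OD600 0.25 and 0.55, within about 0.05, with both control strains matched at each density. With a different medium or photometer, choose early and later harvests from pilot growth curves.

Test supernatants from independent cultures on washed sheep erythrocytes, including sterile broth and detergent controls. Convert absorbances to percentage lysis as 100 × (sample − broth)/(detergent − broth), and dilute supernatants if lysis saturates. Compare each isolate with the reference separately at each density, correct for multiple comparisons, and weigh differences against the spread of the controls.

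An isolate is weak only if it is clearly lower at both densities. One that catches up is strong in capacity and flagged as density dependent. One tested only at low density is unresolved. How often isolates catch up is unknown, and 0.55 is provisional, so harvest later if activity is still rising.

**3. How should the tree and the labels be used together?**

Retest apparently weak isolates outside the main weak cluster first, alongside a cluster member. Change labels only on measured haemolysis, because using genotype would make the association circular and might conceal independent origins of weakness.

Even one falsely weak isolate can dilute an association or remove a perfectly separating marker. Run the genetic analysis with corrected labels, then repeat it without flagged isolates. Variants shared by a single weak lineage may only reflect descent, and neither label establishes whether an isolate causes disease.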